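An enzyme fused to a bacterial protein can report its delivery into host cells. Yet some proteins travel efficiently only with the reporter at one particular end, and relatives can prefer opposite ends. The wrong placement possibly hides a delivery signal.

Attachments can also flatter. Inactive Parkin, an enzyme that normally needs its activity to gather on damaged mitochondria, gathers anyway when given a self-associating tag, probably because each docked molecule brings others. Either way, the attachment helps decide the result.

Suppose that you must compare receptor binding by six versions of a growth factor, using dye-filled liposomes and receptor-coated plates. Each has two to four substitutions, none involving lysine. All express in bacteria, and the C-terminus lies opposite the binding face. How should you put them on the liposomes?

Here too, related molecules are judged through an addition that may affect each differently.

| Earlier cases | This assay |
|---|---|
| Reporter or tag | Liposome and linkage |
| Relatives with different preferences | Six variants |
| Possibly hidden delivery signal | Possibly hidden binding face |
| Clustered Parkin | Many ligands per liposome |

Routine EDC/sulfo-NHS coupling can make a functional variant look dead despite unchanged lysines, probably because other substitutions alter yield and orientation. Unlike a fusion, it offers no choice of end, so create one.

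- Add a C-terminal Avi-tag to all six.
- Treat 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C.
- Remove free biotin and verify labelling by neutravidin gel shift.
- Titrate onto one neutravidin liposome batch, then compare at equal loading, at or below the signal peak, reporting avidity rather than affinity.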